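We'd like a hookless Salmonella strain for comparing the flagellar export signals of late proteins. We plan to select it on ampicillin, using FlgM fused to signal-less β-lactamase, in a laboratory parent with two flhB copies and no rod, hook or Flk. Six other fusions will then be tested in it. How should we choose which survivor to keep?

You'll be choosing a transporter on evidence of delivery alone. With the usual route unavailable, whatever else delivers the cargo looks just as good. Mammalian cells missing the sorting factor AP-1, for example, still empty their Golgi, sometimes at normal speed, but through apparently unsorted tubules.

Your extra flhB masks the commonest mutants, leaving rarer ways into the periplasm. Choose badly, and you'll rank six signals on the wrong machine.

Expect that about half your survivors may be secY (prl) mutants, which move the unchanged fusion through Sec. Delete fliP in a copy of every candidate, and discard candidates whose copies stay resistant.

Then sequence fliQ, fliP and fliR in the remainder. Partial pore defects let FliK activate late export without a structure to measure, and might also distort your comparison. Measure ampicillin minimum inhibitory concentrations with the early reporters FlgE-Bla and FliK-Bla in the rodless background. Favour an isolate with near-parental values, but rely on its sequence to tell you whether the pore is altered.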